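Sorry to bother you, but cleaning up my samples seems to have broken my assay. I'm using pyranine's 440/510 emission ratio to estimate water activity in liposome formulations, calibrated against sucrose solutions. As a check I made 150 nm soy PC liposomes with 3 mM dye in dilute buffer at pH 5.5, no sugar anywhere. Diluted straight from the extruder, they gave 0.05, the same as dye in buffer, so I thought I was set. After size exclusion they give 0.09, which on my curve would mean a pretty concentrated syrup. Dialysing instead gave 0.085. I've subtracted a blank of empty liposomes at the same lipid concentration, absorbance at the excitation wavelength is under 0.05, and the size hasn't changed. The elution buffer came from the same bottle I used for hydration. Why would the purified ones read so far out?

Your cleanup almost certainly worked, and you're now seeing the trapped dye for the first time. Straight from the extruder, typically 95% or more of the dye is outside the liposomes, so that sample was bound to read like buffer. Two purification methods agreeing suggests that about 0.09 is the real interior signal, though it needn't mean lower water activity.

My best bet is that a little dye associates with the membrane. Inside a 150 nm liposome, it faces the equivalent of roughly 100 mM lipid, however much you dilute the sample. Bound dye transfers its proton slowly and is much brighter at 440 nm, so a few percent could explain your result. The other main candidate is the 3 mM loading, which also stays unchanged on dilution and could raise the ratio by quenching the long-lived green emission.

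First add about 0.1% reduced Triton X-100 to a purified sample, alongside a free dye control with the same detergent. A return to about 0.05 confirms that encapsulation is responsible. Then load liposomes with 0.1, 0.5 and 3 mM dye. If the ratio falls towards 0.05 at lower loading, simply use less. If it stays high or rises, binding is likelier. With TCSPC you can check faster, since binding gives an enhanced nanosecond tail at 440 nm, while quenching shortens the green lifetime from about 5.4 ns.

For binding, try 10 to 20 mol% PG to repel the anionic dye, if your formulation allows it. Otherwise, calibrate using purified liposomes of the same composition and size, with equal sucrose inside and out. Simply subtracting 0.04 is risky because binding may change with the formulation. Measure soon after purification, too, as leakage pulls the ratio back down.

If the offset varies too much between formulations, use a vapour pressure osmometer or water activity meter. Water equilibrates rapidly across these membranes, so the outside activity gives you the inside value too.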